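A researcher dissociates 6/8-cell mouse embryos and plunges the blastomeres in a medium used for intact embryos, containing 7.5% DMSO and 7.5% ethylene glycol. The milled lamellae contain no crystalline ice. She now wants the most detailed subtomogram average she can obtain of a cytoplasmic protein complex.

**1. Does the clean ice show that her medium is well chosen?**

It shows only that there is enough cryoprotectant. Too much also gives clean ice, but diminishes protein contrast and hampers alignment.

**2. What should she use?**

She should finish in 2.33% of each agent, about one third of the intact-embryo amount. This reliably vitrifies these smaller specimens, whereas 1.75% does not.

**3. How should she confirm the choice on her freezer?**

She should step the concentration down until crystalline ice appears, then return to the lowest level that repeatedly gives vitreous lamellae.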